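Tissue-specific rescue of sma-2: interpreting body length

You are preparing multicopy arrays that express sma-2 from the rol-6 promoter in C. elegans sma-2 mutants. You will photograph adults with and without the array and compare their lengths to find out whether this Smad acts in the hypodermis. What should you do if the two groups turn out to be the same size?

Try an elt-3 driver, and test drivers in combination, before you exclude the hypodermis. With the related Smad gene sma-3, a rol-6 construct can be ineffective by itself and still add to the rescue given by pharyngeal constructs. The reason remains uncertain. The pattern isn't established for sma-2, and sma-3 results vary by lab, so check your own reagents as follows.

1. Put the same sma-2 cassette behind the elt-3, rol-6 and native promoters. Inject a null mutant at one concentration within 5–50 ng/μL, using the same marker.
2. Raise several healthy lines of each at 20°C. Measure carriers and siblings 96 hours after egg laying and again at 120 hours to allow for slow development. Take partial gains seriously, since elt-3 adds only about a fifth to length in sma-3 mutants.
3. If even the native promoter fails, fix the cassette or array.
4. If only the native promoter works, compare myo-2 plus marg-1 drivers with that pair plus rol-6.
5. If rol-6 rescues, keep it. If elt-3 succeeds where rol-6 fails, switch to elt-3.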